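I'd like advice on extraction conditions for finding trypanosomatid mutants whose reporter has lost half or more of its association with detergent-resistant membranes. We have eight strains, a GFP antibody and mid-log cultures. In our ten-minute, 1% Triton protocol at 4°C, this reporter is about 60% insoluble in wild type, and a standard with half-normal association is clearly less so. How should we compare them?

Looking for partial defects raises the question of whether the signal can fall when function does. For a loss to stay hidden, the readout must be sitting at a ceiling. That often happens in cold Triton, where weakly and strongly associated proteins can both pellet completely.

Your reporter has no such ceiling. It is already partly soluble, and your standard shows that the very loss you seek registers in the cold. Use the ordinary ten-minute extraction at 4°C, with the customary 37°C and cytosolic GFP controls. Compare each mutant's cold pellet/soluble ratio with wild type across at least three biological replicates.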